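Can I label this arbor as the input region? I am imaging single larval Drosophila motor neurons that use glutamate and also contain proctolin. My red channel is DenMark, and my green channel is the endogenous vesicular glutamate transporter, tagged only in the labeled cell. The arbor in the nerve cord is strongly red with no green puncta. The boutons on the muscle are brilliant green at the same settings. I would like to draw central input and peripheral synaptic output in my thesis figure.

Yes, draw it that way. A blank arbor is doubtful when the only vesicle marker in a peptidergic cell is syt::GFP, which can mostly follow dense-core vesicles and leave clear-vesicle synapses unseen. Your green channel shows the endogenous glutamate transporter, the protein that loads this neuron's clear vesicles. You are already looking at the relevant pool, and the muscle boutons show that you can detect it. Strong DenMark without transporter puncta supports the ordinary input assignment, which also fits the clear polarity typical of motor neurons.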